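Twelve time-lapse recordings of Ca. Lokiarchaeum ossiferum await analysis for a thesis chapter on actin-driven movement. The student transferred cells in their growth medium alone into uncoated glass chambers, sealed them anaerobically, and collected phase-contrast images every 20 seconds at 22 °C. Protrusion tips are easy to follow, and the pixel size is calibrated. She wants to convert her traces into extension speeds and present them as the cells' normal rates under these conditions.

Each frame records a tip position that combines movement of the whole cell with extension of the protrusion. Aligning frames on the cell body removes the first contribution. A kymograph drawn along the protrusion then displays length against time. If the tip advances n pixels of width p micrometres over k frame intervals, it gains np micrometres in k/3 minutes. Its speed is therefore v = 3np/k micrometres per minute.

This slope describes the cell as it was prepared. Had the student needed to see actin itself, she would have used original FastAct, since FastAct_X and SiR-actin scarcely mark this species. That label slows protrusion growth to something like half, and native rates would then have required separate, unstained recordings.

Her cells were in growth medium alone, and phase contrast made them visible, so no probe was present to slow them. She can use the slopes directly, with no correction factor. She should summarise them by cell and report them as native rates, stating the temperature and surface.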